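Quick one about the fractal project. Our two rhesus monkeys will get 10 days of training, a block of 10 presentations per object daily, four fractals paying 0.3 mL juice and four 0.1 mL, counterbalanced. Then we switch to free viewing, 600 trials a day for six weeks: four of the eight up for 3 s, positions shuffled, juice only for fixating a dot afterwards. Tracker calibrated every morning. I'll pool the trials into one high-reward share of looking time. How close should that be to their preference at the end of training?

Each fractal gets 100 rewarded presentations in training. In free viewing it appears on half the trials, so about 300 times a day, or roughly 9,000 times over six five-day weeks, and it no longer predicts how much juice arrives. Learned gaze biases can last a long time and survive occasional unrewarded tests, but here the first day alone gives three times the training exposure, and the whole test about ninety times. That is ample opportunity for extinction and habituation, both of which push the high-reward share towards 50%. Counterbalancing and calibration won't prevent that, and nearly all your pooled trials come after the first day.

I can't tell you how fast the bias will fade, so plot it by day, and in smaller bins on day one, for each monkey. If you need a stable preference, interleave reward refreshers.

Expect the pooled share to understate the end-of-training preference, possibly by a lot, and use the first hundred or so trials to estimate that instead.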